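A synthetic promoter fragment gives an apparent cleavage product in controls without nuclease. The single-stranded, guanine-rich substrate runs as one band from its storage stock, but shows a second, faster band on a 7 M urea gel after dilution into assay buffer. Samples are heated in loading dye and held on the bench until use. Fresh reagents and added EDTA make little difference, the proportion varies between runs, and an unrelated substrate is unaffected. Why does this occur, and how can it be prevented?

The faster band is most likely an intramolecular G-quadruplex formed by the intact substrate. Potassium or sodium in the assay buffer stabilizes this compact fold, which can survive 7 M urea. It can re-form within minutes while heated samples sit on the bench, explaining the variable proportion, and EDTA does not remove these ions effectively.

To confirm this, dilute the substrate into water, assay buffer, and buffer with lithium replacing potassium and sodium. Heat each, then load half immediately and half after standing. A band that depends on salt and waiting time indicates folding. Lithium may weaken the band but can still support folding, so water is your negative control. For a decisive check, elute the band, desalt, reheat and rerun it immediately, since a true fragment cannot return to full length.

For prevention, stop reactions with EDTA in excess over divalent metals, then desalt them or ethanol precipitate and wash with 70% ethanol. The wash matters whichever salt you precipitate with, including lithium or ammonium. Resuspend in about 95% formamide with EDTA and no added salt, heat at 95 °C for five minutes, and load straight onto a gel prerun to about 50 °C. Prompt loading is the first thing to change, since a warm gel may not melt the fold and formamide alone may not prevent it. If the enzyme tolerates it, omit potassium from the assay too, because folding may also alter cleavage.

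Should the band persist, add 20 to 30% formamide to the gel, or heat with an excess of unlabeled complementary strand if your substrate is labeled, which shifts it away from the folded position. A 7-deazaguanine substrate is the last resort, provided the native structure is not what you are studying.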